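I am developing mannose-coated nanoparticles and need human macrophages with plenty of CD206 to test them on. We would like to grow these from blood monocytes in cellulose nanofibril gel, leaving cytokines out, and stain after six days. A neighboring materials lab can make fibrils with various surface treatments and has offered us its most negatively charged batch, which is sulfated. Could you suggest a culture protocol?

Ask your neighbors for phosphorylated fibrils instead. Negative charge does not predict CD206 induction, and with sulfate you would probably find three-quarters of your cells negative. Phosphate should make the large majority positive, around twice the share that carboxylate gives at similar stiffness and substitution.

Specify wood fibrils bearing about 0.84 mmol/g phosphate, supplied at 0.5%. Autoclave them at 121°C for 15 minutes, then take care to add very little liquid. One volume of 10× PBS goes into 19 of gel, and one volume of concentrated monocytes goes into 20 of the salted gel.

Seed 40–50 µL per well of a 96-well plate. Top up to 200 µL with serum-free MammoCult plus 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin, and give 100 µL more after three days.

A homemade batch needs verifying, since the approach rests on a single material and small donor groups. Compare day-six staining and survival with donor-matched unstimulated and M-CSF/IL-4 cells. Finally, include a competition control, such as excess mannan, because CD206 staining does not show that your particles enter through the receptor.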